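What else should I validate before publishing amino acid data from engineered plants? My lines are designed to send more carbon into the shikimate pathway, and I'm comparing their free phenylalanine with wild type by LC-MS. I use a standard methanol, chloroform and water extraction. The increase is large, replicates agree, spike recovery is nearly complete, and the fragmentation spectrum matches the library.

Check whether your extraction is creating phenylalanine. Such lines can accumulate arogenate, which converts under even mildly acidic conditions and can inflate readings as much as sixfold. Spike recovery reveals only losses.

Repeat the preparation with chilled 1% 2-amino-2-methyl-1-propanol (pH 10) in place of water, and reconstitute in 80% methanol plus 1 mM NaOH. Separate on zwitterionic HILIC and identify phenylalanine by retention time, because arogenate converts inside the spectrometer and will match your library too. The bias varies with material, so run both preparations. If water gives more phenylalanine and less arogenate, report the alkaline result.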